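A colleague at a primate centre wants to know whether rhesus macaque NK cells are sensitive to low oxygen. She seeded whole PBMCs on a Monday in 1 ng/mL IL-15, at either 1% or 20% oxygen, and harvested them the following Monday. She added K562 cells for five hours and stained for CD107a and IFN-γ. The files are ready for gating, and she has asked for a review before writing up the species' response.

The weak point is the Monday-to-Monday schedule. Human PBMCs treated this way show reduced CD107a and IFN-γ in hypoxia on day 3. By day 7, the CD107a difference has largely gone and the IFN-γ difference has changed sign. Cells at 20% oxygen keep dividing and make less cytokine as they do, which probably accounts for the change in IFN-γ, although it explains CD107a less well. If her files look like that, she could report macaques as tolerant of hypoxia when they behave just like humans.

I would ask for a repeat along these lines.

1. Take blood from a few animals and plan harvests on both day 3 and day 7. The human evidence is narrow and cannot establish the timing in macaques. It also involves pressurized chambers, which can raise degranulation.
2. Continue with whole PBMCs. Enriching the NK cells tends to remove the difference in these K562 responses at both times.
3. Load a division-tracking dye before the cultures are set up.
4. Keep each arm at its own oxygen level throughout the five-hour challenge, with matching wells that receive no targets.
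5. Subtract the percentage of positive NK cells in those wells from the percentage with targets. For each animal, divide the corrected 1% response by the corrected 20% response, and show both responses as well as the ratio.
6. If hypoxic cells lead on IFN-γ, compare cells that have divided equally often. A narrowing gap implicates proliferation.
7. Count dead targets on day 7, adding granzyme B as a supporting stain. Human NK cells still kill poorly at that point despite normal degranulation.

If the pilot follows the human pattern, she should use day 3 for the flow comparison and day 7 for killing. Her existing files describe week-old cultures, but they cannot show that macaque NK cells escape suppression.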